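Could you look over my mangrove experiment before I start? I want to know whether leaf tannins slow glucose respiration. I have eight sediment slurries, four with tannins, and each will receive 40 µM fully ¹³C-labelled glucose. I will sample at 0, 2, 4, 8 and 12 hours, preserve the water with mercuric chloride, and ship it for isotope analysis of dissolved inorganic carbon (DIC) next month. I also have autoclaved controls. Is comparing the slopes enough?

Add a frozen partner for every vial. Mercury does not always stop metabolism in sediment samples, and glucose respired in storage could inflate your late tannin samples and hide inhibition. Autoclaved controls have no living cells to expose this.

1. At each time, withdraw 5 ml and immediately freeze 2 ml, unpoisoned, at −20 °C.
2. Seal the other 3 ml in a nitrogen-flushed vial with at least 50 µl of saturated mercuric chloride, handled as hazardous waste.
3. Measure labelled and native glucose in the frozen partners by gas chromatography–mass spectrometry, with salinity-matched standards.
4. Acidify and analyse the vials, then calculate E = [DIC] × (sample ¹³C atom fraction − natural fraction).
5. Reject and report any vial whose E exceeds six times the labelled glucose lost, allowing for combined measurement error. Losing 10 µM explains at most 60 µM.
6. Compare slopes from the remainder, corrected for withdrawals, headspace, dilution and the labelled fraction of glucose.

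How often fixation fails is unknown. Beforehand, add label to poisoned slurry water and compare immediate readings with month-old ones. If E climbs, improve fixation or arrange earlier analysis.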